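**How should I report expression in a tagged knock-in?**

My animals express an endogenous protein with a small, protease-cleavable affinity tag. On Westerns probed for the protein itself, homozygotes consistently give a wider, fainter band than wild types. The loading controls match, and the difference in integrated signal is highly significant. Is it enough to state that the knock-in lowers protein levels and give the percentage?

**Best answer**

So far you can claim only a lower blot signal. Small tags can change how a protein runs and is detected, creating a reproducible deficit even at normal abundance. Your p-value cannot exclude that.

Use the cleavage site to make the two forms comparable. Lyse under conditions your protease tolerates, then set up four groups: wild type and knock-in, each incubated with and without enzyme. Optimize until the protein has lost all tag signal and collapses to a single band near wild type. Denature only afterward. Blot the groups together using an antibody against the retained region, include any smear in your measurement, and correct for loading.

For each treatment, compute mean knock-in signal over mean wild-type signal, with a confidence interval across animals. **Report the ratio after cleavage as abundance**, provided the enzyme leaves wild type unchanged. If the gap closes, it arose in detection. If it persists, it is probably real.

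How often this artifact occurs is not well established, so support either outcome with an independent measurement such as immunostaining.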